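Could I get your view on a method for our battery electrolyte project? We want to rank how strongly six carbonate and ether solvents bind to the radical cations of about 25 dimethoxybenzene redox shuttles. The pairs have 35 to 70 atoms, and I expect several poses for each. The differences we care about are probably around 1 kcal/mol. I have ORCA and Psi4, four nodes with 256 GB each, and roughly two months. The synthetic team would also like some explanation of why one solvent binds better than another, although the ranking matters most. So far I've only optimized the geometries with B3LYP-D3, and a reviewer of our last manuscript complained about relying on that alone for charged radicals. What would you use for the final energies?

I'd rank with ωB97M-V/def2-TZVPPD and validate it against DLPNO-CCSD(T1) in ORCA. Range separation reduces B3LYP's tendency to overdelocalize charge, the reviewer's likely concern, and coupled cluster on every pose would strain two months.

Run DFT on all poses, checking that the spin stays on the shuttle. Then benchmark about 20 complexes covering all six solvents, using TightPNO, cc-pVTZ/QZ extrapolation and counterpoise correction. Time your largest first. If relative energies disagree by more than about 0.5 kcal/mol, try revDSD-PBEP86-D4 against the same benchmarks.

Boltzmann-weight the poses, treat gaps below 0.5 kcal/mol as ties, and check whether the ranking survives implicit solvation, which weakens ion binding considerably.

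For the synthetic team, ORCA's local energy decomposition of the benchmark complexes will separate electrostatics from dispersion at modest extra cost.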